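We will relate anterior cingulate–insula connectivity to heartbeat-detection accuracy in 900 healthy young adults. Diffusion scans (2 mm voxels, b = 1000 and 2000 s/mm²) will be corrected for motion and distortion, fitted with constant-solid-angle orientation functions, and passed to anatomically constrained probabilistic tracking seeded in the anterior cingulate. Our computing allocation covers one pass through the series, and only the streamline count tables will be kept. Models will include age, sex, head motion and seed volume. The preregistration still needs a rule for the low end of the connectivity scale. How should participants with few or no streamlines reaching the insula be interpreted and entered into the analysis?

Start with what a zero can mean in your sample. Tracing in other primates shows connections between anterior cingulate and insula, and healthy young adults are very unlikely to lack them. A streamline, however, must leave the cingulate region, avoid being captured by the cingulum, cross callosal and corona radiata fibres, and turn into insular cortex. Your orientation functions can resolve some of those crossings, but less sharply at these b-values than one would like. Anatomical constraints reject implausible paths without recovering missed ones. Few or no streamlines therefore means that the route was hard to track, which may reflect geometry and noise as much as connection strength.

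That rules out labelling these people as disconnected. Excluding them would select on your predictor and could discard real low values, while adding a constant and taking logarithms would let an arbitrary choice set their leverage. Motion and seed volume are already covered by your covariates, although adjustment cannot restore information that tracking never captured.

The remaining problem is how many people will sit at the floor. A few zeros among counts in the hundreds are harmless. If most counts are in single figures, random sampling contributes much of the ordering, and even 900 participants could give an uninformative null. I cannot predict which you will get, but a low yield is quite plausible for this route. With one pass and only count tables retained, you would discover it too late to repair.

I would preregister that everyone passing independent image quality control stays in, with connectivity entered as the rank of the fraction of launched streamlines reaching the insula, zeros tied lowest, and interpreted as tracking success. Because a widespread floor would defeat that rule too, first track about ten scans twice, blind to heartbeat scores, to see whether counts are repeatable and the paths anatomically credible. If they are not, revise the seeding or orientation model before spending the full pass.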